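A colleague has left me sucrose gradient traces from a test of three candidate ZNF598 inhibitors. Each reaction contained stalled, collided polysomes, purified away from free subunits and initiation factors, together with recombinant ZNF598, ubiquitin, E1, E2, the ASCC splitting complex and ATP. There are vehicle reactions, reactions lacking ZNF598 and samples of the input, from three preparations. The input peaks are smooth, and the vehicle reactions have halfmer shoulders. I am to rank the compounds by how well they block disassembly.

The obvious first move is to measure the halfmers and see which compound reduces them most. Before doing that, I should ask whether anything besides splitting could produce them.

In cells challenged with anisomycin, something can. Halfmers appear there even when ZNF598 is knocked out, possibly because initiation complexes queue on the message, although that is unproven. With such samples I would set the shoulders aside and score the shift from polysomes into 60S and 80S.

These polysomes, however, were purified away from free subunits and initiation factors. Nothing in the tube can load a new 40S by initiation, and the input has no shoulders to carry over. A halfmer that appears during the reaction comes from a ribosome that lost its 60S. The obvious measurement is therefore sound, and I will go ahead with it.

1. I will subtract the gradient baseline and fix the shoulder boundaries from the vehicle traces, then use those boundaries throughout.
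2. I will divide halfmer area by total ribosomal absorbance to get H, which corrects for differences in loading.
3. I will use the reaction lacking ZNF598 as the blank, since it accounts for any breakdown during incubation and handling.
4. For each compound, I will calculate percentage inhibition as 100 × (Hvehicle − Hcompound)/(Hvehicle − Hblank), using controls from the same preparation.
5. I will average across the three preparations and rank the compounds at equal concentration, calling a tie wherever the difference lies within replicate variation.
6. I will glance at free 60S, which should fall along with the shoulders when splitting is blocked.

That gives my colleague the ranking. I will describe it as inhibition of disassembly in this reconstituted reaction, because a compound acting on E1, E2 or ASCC would also lower the signal. Identifying the target will take a separate assay.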